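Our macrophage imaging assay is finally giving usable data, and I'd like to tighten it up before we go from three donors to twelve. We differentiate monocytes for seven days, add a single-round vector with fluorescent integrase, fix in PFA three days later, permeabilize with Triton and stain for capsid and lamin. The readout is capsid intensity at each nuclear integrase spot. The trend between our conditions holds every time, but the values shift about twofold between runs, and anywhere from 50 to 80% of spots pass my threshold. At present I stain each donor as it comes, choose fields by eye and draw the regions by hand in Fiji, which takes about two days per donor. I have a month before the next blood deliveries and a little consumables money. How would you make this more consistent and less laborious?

I would stain donors in batches, normalize to a shared reference and automate the analysis. A consistent trend with shifting values suggests mostly staining or imaging variation, although donor and run are currently confounded.

1. Build the analysis first, using your existing images. Segment nuclei in 3D from lamin with Cellpose, shrink the masks by about 0.5 µm to exclude docked particles, and detect integrase spots with TrackMate. Measure capsid in a fixed volume, subtract local background, and check against your hand-drawn results.

2. Make continuous intensity the main readout, since a twofold shift could explain your variable pass rate. For percent positive, use the 99th percentile of random nuclear positions in each run. Record integrase intensity too, because particles cluster in macrophage nuclei.

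3. Spend the money on single antibody lots, methanol-free PFA ampoules and glass-bottom plates. Titrate the capsid antibody, and freeze single-use aliquots of one vector preparation.

4. Fix identically, say 4% PFA for 15 minutes, and store in PBS with azide at 4°C. Stain about four donors together, keeping each donor's conditions in the same batch. Use this month to test two or three weeks of storage on PMA-differentiated THP-1 cells. If signal fades, stain at a fixed interval instead.

5. Include no-vector cells and reference vector on glass in every batch, and normalize to the reference particles' median capsid intensity.

6. Acquire a preset grid, focusing on lamin, with 0.3 µm z-steps and fixed, unsaturated settings. Aim for 50 to 100 nuclei per condition, and image fluorescent beads each session to separate microscope drift from staining variation.

Before locking the protocol, check for epitope masking, since CPSF6 can hide nuclear capsid even in macrophages that stain. On your next donor, compare 15 µM PF74 with DMSO for the last hour before fixation, each with and without 10 minutes of ice-cold methanol after PFA. If nuclear signal rises and the difference between conditions disappears, you may be measuring accessibility rather than amount. PF74 can also move complexes out of nuclear speckles and, at least in cell lines, open capsids. If you adopt it, use the shortest effective pulse, check nuclear spot counts against DMSO, and measure location, capsid integrity or DNA exposure without it.

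Finally, compare paired donor medians, so that your n is twelve.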